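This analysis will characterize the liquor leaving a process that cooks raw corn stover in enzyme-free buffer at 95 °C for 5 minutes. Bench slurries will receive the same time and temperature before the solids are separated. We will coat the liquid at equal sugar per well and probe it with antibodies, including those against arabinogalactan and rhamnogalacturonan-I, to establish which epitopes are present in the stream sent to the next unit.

Such cooking substantially reduces soluble arabinogalactan and rhamnogalacturonan-I signals from raw stover, so it would be omitted if our aim were to describe an unheated extract. Here the cooked liquor is itself the material of interest. Any change caused by heat belongs in its profile, and unheated samples would represent a stream that the process never delivers.

We will therefore heat replicate slurries at 95 °C for 5 minutes, separate the solids as the process does, run the ELISAs at equal sugar, and report the results as the profile of the cooked liquor.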